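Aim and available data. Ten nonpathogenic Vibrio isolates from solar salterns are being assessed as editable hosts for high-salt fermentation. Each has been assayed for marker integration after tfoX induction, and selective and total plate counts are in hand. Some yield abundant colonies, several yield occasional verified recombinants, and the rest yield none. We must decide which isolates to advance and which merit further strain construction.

Ranking will await a second assay. The existing counts cannot distinguish a poor host from one lacking enough QstR, the additional regulator required for DNA uptake and integration. Testing this takes a plasmid exchange, so it will precede any deletion of the dns nuclease gene.

Every isolate and a proficient control will be assayed in independent triplicates with empty vector, tfoX and a single inducible tfoX-qstR operon. Reactions will receive 300 ng of donor with isolate-specific 3 kb arms. The outcome will be log10(resistant colonies/viable cells), and the primary contrast will be tfoX-qstR minus tfoX. Zeros will be listed as below 1/(viable cells screened).

Occasional transformers are the likeliest responders, and a large increase will be read as suggesting QstR limitation. Two logs is plausible but too thinly supported to assume. We anticipate little benefit in the abundant or negative groups.

Isolates remaining weak will receive a LuxR-responsive reporter. Low fluorescence in dense culture will prompt luxO deletion and fresh growth and production checks. For remaining failures, broadly uninduced competence transcripts will favor another host, whereas normal induction will direct attention to Dns.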